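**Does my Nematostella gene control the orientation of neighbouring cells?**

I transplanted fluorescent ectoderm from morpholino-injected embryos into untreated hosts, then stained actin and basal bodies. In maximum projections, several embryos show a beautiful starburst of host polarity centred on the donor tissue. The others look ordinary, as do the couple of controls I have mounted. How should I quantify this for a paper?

Patterns like this arise when cells respond to a local cue and pass their orientation on to neighbours. Your operation introduces two possible cues: the knockdown and the graft's physical fit. In Clytia, poorly integrated tissue can create an aboral pole without any candidate knockdown, probably through strain or adhesion. An occasional starburst should make you suspect that first, and projections conceal the telltale bump.

1. Make more controls, identical except for the knockdown. A couple can easily miss an intermittent artefact.
2. Mount with spacers and collect actin stacks deep enough for side views.
3. Before opening the basal body channel, flag any graft that protrudes, forms a rosette, or has a smooth edge with elongated host and donor cells around it. Use ungrafted epithelium as your baseline. This step matters most.
4. Draw conclusions about the gene from flush, unflagged grafts only. Analyse the others separately and give their frequency by treatment, as your morpholino might hinder integration.
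5. Record distance from the oral Wnt source. In Clytia, nearby Wnt3 can hide reversal, making negatives there uninformative.
6. Compute atan2(Δy, Δx) from each apical centroid to its basal body, relative to the oral direction. Count offsets below 1 µm as unpolarised, checking that this Clytia cutoff suits your cells.
7. Compare circular means and spreads inside the graft and on its oral, lateral and aboral sides. Your replicates are embryos.
8. Inject morpholino and tracer into one blastomere at about the 16-cell stage. A real effect should persist in flat tissue without surgery.

Look especially at the flanks. Artefactual poles are radial, with polarity continuous across the border. Clytia Strabismus or Flamingo knockdowns spare oral and lateral neighbours. Both situations give aboral reversal, so that alone decides nothing.

These descriptions come from few embryos, and Nematostella may differ. A starburst around well-integrated grafts, missing from adequate controls, could be real.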